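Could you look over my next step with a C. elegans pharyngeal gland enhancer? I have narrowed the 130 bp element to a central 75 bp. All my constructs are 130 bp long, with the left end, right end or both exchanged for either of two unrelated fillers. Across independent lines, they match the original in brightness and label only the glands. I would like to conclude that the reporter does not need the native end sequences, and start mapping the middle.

Results like yours arise when the center supplies the pattern and tolerates different neighboring sequences. I would hesitate if you had located it only by trimming, since a fragment that works alone can go dark between replaced ends. Your constructs kept the full length, however, and already tested those replacements singly and together.

Go ahead with your conclusion, limited to this reporter. Substitute consecutive blocks across the central 75 bp within the 130 bp element, and score glands and other cells against the unmodified version. You need no further flank controls.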